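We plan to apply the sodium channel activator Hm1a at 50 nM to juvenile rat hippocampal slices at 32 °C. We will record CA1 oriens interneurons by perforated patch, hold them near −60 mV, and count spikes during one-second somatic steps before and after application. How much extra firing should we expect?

Washout of the cytoplasm is the usual worry in a long recording, but your perforated patch largely prevents it. I am more concerned that your stimulus enters the cell downstream of its natural input. A test that skips a stage can miss changes in that stage, and strong, sustained drive can conceal a nudge that would decide a borderline response.

Somatic current probably bypasses dendritic amplification of synaptic potentials, so you could see no extra firing and call responsive cells insensitive. In juvenile mouse CA1, step rates can stay flat while single-shock spike probability rises, both in oriens interneurons and in wild-type pyramidal cells with inhibition intact. I suspect rats are similar, but you will need to check.

Drive the cells synaptically by stimulating the Schaffer collaterals, with no blockers. For each cell, find an intensity at which ten shocks at 1 Hz evoke four to six spikes. Add Hm1a, repeat at exactly that intensity, and compare the change in spike probability with time-matched vehicle recordings.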